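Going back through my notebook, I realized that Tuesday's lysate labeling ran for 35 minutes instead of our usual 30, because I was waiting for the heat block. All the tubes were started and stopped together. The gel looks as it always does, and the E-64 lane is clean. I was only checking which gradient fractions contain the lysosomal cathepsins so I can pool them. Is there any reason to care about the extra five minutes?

No, go ahead and pool. Five extra minutes may give slightly more labeling, but every tube had the same time, so it won't change which fractions contain the cathepsins. The clean E-64 lane also shows that the labeling stayed specific. Just record the 35 minutes in your notebook; there's no need to repeat it.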